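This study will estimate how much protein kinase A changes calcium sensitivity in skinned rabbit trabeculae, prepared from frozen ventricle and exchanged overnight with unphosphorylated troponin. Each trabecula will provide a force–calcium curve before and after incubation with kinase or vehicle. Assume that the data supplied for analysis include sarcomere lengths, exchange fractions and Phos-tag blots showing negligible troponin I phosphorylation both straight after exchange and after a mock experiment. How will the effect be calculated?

**Baseline.** Exchange can leave substantial phosphate on troponin I, as it does in freshly skinned rat muscle incubated overnight in the cold with ATP. Where that happens, lambda phosphatase is applied before the first curve to obtain a dephosphorylated reference. Here, the supplied blots show that phosphorylation is negligible after exchange and remains so through handling. The first curve will therefore serve as the unphosphorylated troponin I baseline, with no phosphatase treatment or additional assay.

**Curve fitting.** We will subtract passive force, normalize each curve to its own maximum, and fit relative force = 1/(1 + 10^(n × (pCa − pCa50))), where n is the Hill coefficient.

**Comparison.** For each trabecula, we will calculate pCa50 after incubation minus pCa50 before it. These changes will be compared between kinase and vehicle groups in a mixed model with heart as a random effect. Maximum force and the Hill coefficient will be secondary outcomes.

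**Reporting.** We will present the difference between groups, with its 95% confidence interval, as the effect of protein kinase A in muscle whose troponin I began unphosphorylated.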